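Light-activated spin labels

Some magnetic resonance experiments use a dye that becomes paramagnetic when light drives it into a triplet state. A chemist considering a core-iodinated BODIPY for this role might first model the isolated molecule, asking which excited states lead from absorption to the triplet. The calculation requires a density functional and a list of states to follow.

Fitting the absorption band is a poor guide here. B3LYP reproduces the bright singlets of such dyes, yet underestimates the iodine (n,π*) energies by over 1 eV because those excitations transfer charge to the ring. They and the C–I σ* states provide the strong spin–orbit coupling. Benchmark both kinds alongside the bright states, comparing ten excited singlets and ten triplets with ADC(2) by orbital character. Then model the label with M06-2X or Tamm–Dancoff BHLYP, which largely repair the energy error, and keep the iodine states in the dynamics.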